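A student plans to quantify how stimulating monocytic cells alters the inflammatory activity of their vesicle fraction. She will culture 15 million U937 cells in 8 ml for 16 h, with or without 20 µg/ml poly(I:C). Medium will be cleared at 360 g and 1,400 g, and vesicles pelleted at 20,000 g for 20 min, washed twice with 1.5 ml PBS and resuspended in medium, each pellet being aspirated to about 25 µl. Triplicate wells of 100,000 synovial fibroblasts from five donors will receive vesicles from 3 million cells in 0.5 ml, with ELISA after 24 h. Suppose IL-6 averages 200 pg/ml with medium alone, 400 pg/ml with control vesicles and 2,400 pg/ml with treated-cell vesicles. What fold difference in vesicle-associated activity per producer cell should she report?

She should report about an 11-fold increase in vesicle-associated IL-6-inducing activity per producer cell, at this dose.

The fibroblasts make 200 pg/ml without vesicles, so that baseline comes off both values. Control vesicles add 200 pg/ml and treated-cell vesicles add 2,200 pg/ml, giving 2,200/200 = 11. The raw ratio of six understates the change because it includes basal secretion. Both groups receive material from 3 million cells, so no further normalisation is needed. She should calculate the ratio for each donor to show its spread.

Could dissolved poly(I:C) left over from the culture be stimulating the fibroblasts directly? The first 25 µl of residual medium contains 0.5 µg. Each wash dilutes this about 60-fold, leaving roughly 0.14 ng after two. One fifth of that in 0.5 ml gives roughly 0.05 ng/ml, thousands of times below the concentrations normally used to stimulate fibroblasts. Liquid carryover therefore cannot account for the extra 2,000 pg/ml.

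Any poly(I:C) that stays bound to or enclosed in vesicles through the washes is part of the vesicle-associated activity she set out to measure. Likewise, a figure expressed per producer cell includes changes in both vesicle number and activity per vesicle. The treated cells' vesicle fraction induces 11 times as much IL-6 above baseline.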